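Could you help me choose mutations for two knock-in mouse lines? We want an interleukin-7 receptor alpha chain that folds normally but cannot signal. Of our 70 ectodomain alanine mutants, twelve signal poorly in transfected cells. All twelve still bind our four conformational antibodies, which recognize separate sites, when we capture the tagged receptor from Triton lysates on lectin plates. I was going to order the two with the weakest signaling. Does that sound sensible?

Hold the order until you have stained all twelve in fixed, permeabilized cells. A mutant can bind well after solubilization and lectin capture yet lose the whole panel when membrane-associated. By picking the weakest signalers, you could be picking folding defects.

Titrate the same antibodies into the linear range for flow cytometry, aiming for wild type above five times background, and confirm that your ELISA was also unsaturated. Express both datasets as 100 × (mutant − mock)/(wild type − mock). Drop candidates with tag expression below about 40%, then flag any with all four antibodies below 50% in either assay.

Run replicates and sort the candidates into retained in both, impaired in both, and format-dependent. Note whether disagreements cluster structurally, and measure surface delivery. Make your mice from signaling-defective mutants that retain binding in both formats and reach the surface normally.

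Large discrepancies are not known to be common, and cytometry has its own blind spots, so treat discordant mutants as unresolved. Their poor signaling cannot settle whether they are misfolded.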